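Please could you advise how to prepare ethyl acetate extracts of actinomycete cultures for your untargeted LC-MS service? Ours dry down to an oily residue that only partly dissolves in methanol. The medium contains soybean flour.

The oil is most likely soybean lipid, possibly with antifoam, and the simplest fix is to defat the extract with hexane. Most actinomycete metabolites dissolve in methanol, while triglycerides largely do not.

For a 50 mL culture, centrifuge at about 4,000 g for 15 minutes and take the supernatant, avoiding any floating fat. Extract twice with an equal volume of ethyl acetate, centrifuging to break emulsions, and dry the pooled organic layers at no more than 35 to 40 °C. Extract the pellet separately with methanol if you also want cell-associated compounds.

Take up the residue, including your existing ones, in 2 mL of 90% methanol in water and wash two or three times with 2 mL of hexane or heptane. Dry the lower, methanolic layer in a weighed glass vial. Keep the upper washes, since very lipophilic metabolites can end up there. If those are your main interest, skip the partition and instead sonicate the residue in methanol, chill it at -20 °C overnight, spin it cold and take the clear liquid.

Redissolve at about 1 mg/mL in LC-MS grade methanol, then centrifuge at top speed for 10 minutes or pass through a 0.2 µm PTFE filter. Test a little in your starting mobile phase, because cloudiness warns of precipitation on the column. If it remains oily, pass it through a C18 cartridge in methanol, which leaves most triglyceride behind. Around 100 to 200 µL in a glass vial with an insert is typical, but confirm the solvent, volume and concentration against the submission requirements before sending.

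Please include uninoculated medium processed identically, since soy isoflavones and saponins give strong signals, along with a solvent blank and a pooled QC sample. Three independent cultures per condition is a sensible minimum for comparisons. Use glass with PTFE-lined caps and store extracts dry at -20 °C. For future cultures, avoid PEG or PPG antifoams and try defatted soy flour, checking that production holds up.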